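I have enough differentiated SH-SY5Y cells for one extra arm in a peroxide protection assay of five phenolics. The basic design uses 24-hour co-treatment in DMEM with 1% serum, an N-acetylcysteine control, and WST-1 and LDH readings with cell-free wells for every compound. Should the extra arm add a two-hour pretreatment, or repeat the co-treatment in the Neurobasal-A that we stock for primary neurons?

Most people would ask whether phenolics interfere with the readouts, but your cell-free wells will catch that. What I notice is that the first option leaves five unlike compounds in a single environment. Identical treatment favours whichever candidates happen to work well under it. In brain-injured newborn mice, a dose that suits exendin-4 makes the related drug semaglutide look useless, probably because low blood sugar cancels its benefit.

Here everything shares the medium, and you might reject a phenolic after two failures that both reflect DMEM. That medium can conceal protection which shows up in Neurobasal with no pretreatment at all. The evidence is limited to carnosic acid, and the reason is unknown. N-acetylcysteine works in either, so its success won't validate your negatives.

Take the second option. Switch the cells a day ahead to Neurobasal-A with 0.4% antioxidant-free B27 and no serum. Find peroxide doses that injure equally in the two media, and include 5 µM carnosic acid. Look into timing only for compounds that remain inactive there.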